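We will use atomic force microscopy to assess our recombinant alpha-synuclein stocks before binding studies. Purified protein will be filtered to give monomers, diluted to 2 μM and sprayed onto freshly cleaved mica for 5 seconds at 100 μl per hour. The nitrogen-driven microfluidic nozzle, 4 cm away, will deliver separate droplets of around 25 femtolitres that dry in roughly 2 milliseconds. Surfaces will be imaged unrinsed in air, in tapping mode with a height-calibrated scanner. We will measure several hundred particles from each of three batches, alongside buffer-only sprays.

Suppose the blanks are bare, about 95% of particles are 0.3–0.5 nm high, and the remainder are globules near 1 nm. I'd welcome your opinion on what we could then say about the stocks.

An alpha-synuclein molecule first waits in dilute solution at 2 μM, where aggregation is very slow. It then enters a droplet with roughly 30,000 others, meets an air-water interface, lands and dries. Its concentration rises sharply, which could in principle create assemblies absent from the stock. There is time for some collisions in 2 milliseconds, but ordered aggregation normally takes hours or longer even at hundreds of micromolar. Once dry on mica, the molecule is effectively immobilized. Drying might leave occasional neighbours touching, but that would add apparent oligomers and could not explain a population that is 95% monomer-sized.

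The opposite risk is that existing aggregates disappear from the count. Without rinsing, species that bind mica poorly remain alongside those that bind well, so substantial selective loss is unlikely. Stable oligomers and fibrils should survive the brief transfer, although weak, reversible complexes could separate on dilution.

By the time the tip arrives, the molecule is dehydrated and flattened. Heights of 0.3–0.5 nm are reasonable for a disordered monomer in that state, while globules near 1 nm fit small oligomers, possibly with some compact monomers or overlapping neighbours. That ambiguity affects only the minor population, and the bare blanks argue against buffer residue.

The stocks can therefore be described as predominantly monomeric as filtered and diluted, with about 5% of particles consistent with small oligomers and no fibrils detected among those sampled. This is a fraction by number, so true oligomers would account for a larger share of the protein mass, and very rare seeds are not excluded. Agreement across the three batches supports using them, freshly prepared, as largely monomeric material for the binding studies.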